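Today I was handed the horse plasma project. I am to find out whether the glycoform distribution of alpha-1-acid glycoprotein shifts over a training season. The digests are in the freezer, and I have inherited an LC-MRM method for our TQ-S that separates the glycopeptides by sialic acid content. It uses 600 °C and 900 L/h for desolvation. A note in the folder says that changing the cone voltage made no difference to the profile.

That note doesn't tell me the sialic acids survive. They could be falling off during drying at every cone setting. I need a direct readout, so I'll integrate a sialylated parent (P) and the signal one sialic acid lighter at the same retention time (D), then track D/(D + P).

I'll vary heat, gas and capillary voltage in one factorial experiment, expecting the capillary to matter least, and take the lowest ratio that leaves enough signal. The evidence doesn't cover my peptides, so I'll confirm that cone and offset leave the ratio alone.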